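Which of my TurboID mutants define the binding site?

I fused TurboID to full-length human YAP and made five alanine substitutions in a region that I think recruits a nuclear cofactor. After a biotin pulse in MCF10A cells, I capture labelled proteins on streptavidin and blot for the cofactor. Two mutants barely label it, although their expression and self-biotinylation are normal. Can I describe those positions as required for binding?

Writing that now could put a dispensable residue in the binding site. Phosphorylation of YAP at S127 promotes 14-3-3 binding and retention in the cytoplasm. If a substitution increases it, your fusion could lose access to the cofactor with its binding surface unharmed. Self-biotinylation only tells you that TurboID works.

The deciding test is whether each mutant still fails when S127 cannot be phosphorylated.

1. Verify the position of the inhibitory serine in your isoform.
2. Assemble wild type, S127A, your five singles and the same five with S127A added. That is 2n + 2, or twelve, constructs. Make these before any whole-motif replacement, which would need its own pair.
3. Label them all in one run, matching cell density and pulse length.
4. Immunoprecipitate the fusion from part of each lysate, and measure phospho-S127 divided by total fusion. S127A is your negative control for the antibody. YAP has other inhibitory sites, so if you probe several, pursue first those whose phosphorylation goes up as labelling goes down.
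5. Normalise captured cofactor to the amount of fusion. Set singles against wild type and doubles against S127A. Otherwise, the extra nuclear YAP produced by S127A could pass for rescue.
6. Check a second partner for selectivity. If you care about function, measure target gene expression too, since an interaction can return without its signalling.

A mutant with elevated phospho-S127 whose double labels normally probably acts through regulation. An intermediate result allows both a regulatory and a contact role. Failure on both backgrounds fits a contact, provided you exclude misfolding, although proximity labelling cannot prove direct binding. Rescuing one position also does not make the whole region dispensable.

The evidence for this kind of indirect loss is narrow and mostly qualitative, so let your own panel decide whether it applies to YAP.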